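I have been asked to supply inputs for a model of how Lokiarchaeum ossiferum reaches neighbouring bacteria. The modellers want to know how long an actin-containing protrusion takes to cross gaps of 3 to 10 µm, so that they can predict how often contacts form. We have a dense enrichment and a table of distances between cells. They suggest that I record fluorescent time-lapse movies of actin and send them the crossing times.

For steady growth, crossing time is gap divided by speed, so any bias in my speed goes straight into their model. I need to establish separately that the protrusions contain actin and how fast they naturally grow.

For the first, I am tempted by FastAct_X because it suits rapid turnover in eukaryotes. But in this organism it stains very poorly, as does SiR-actin. I will get the original SPY650-FastAct, put it into the culture at 1:1,000, and leave it three hours or longer in an anaerobically sealed chamber. Then I can image at 640 nm every 10 seconds, anoxically and close to 22 °C, checking that the bacteria stay unlit.

Those movies cannot supply the speed. If FastAct roughly halves it, my crossing times would double and contacts would look too rare. Nor can I simply multiply speeds by two, because that factor has little data behind it. I will film undyed cells from the same bottle in phase contrast, align on their bodies, and take length over time from kymographs. Both chambers stay uncoated, since poly-L-lysine would also slow things.

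The modellers will get times calculated from undyed cells, with my stained-to-unstained speed ratio noted separately.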